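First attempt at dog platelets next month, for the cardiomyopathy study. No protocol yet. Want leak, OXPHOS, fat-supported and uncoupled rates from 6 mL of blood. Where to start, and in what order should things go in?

Start with a human permeabilized platelet protocol and pilot it on two or three healthy dogs.

Collect into ACD and keep everything at room temperature. Spin at 200 g for 10 minutes without the brake, take the plasma clear of the buffy coat, add 1 µM PGE1 and pellet at 1,000 g for 10 minutes. Resuspend gently, aiming for 200 million platelets per 2 mL chamber of MiR05 at 37 °C. Your 6 mL should usually fill two.

After recording routine respiration, work in this order:

- Add 0.1 mM malate and digitonin, with the dose established beforehand using succinate, rotenone and ADP.
- In chamber A, add 5 mM pyruvate and 2 mM malate for leak, then 2.5 mM ADP for OXPHOS and 10 µM cytochrome c to check integrity.
- In B, add ADP, then 20 µM palmitoylcarnitine and cytochrome c, taking the increment over the ADP plateau as the fat-supported rate. Follow with pyruvate and malate.
- Give both 10 mM each of glutamate and succinate for maximal OXPHOS.
- Titrate CCCP in 0.5 µM steps to maximum, then add 0.5 µM rotenone and 2.5 µM antimycin A for background.

Take uncoupled capacity from A and keep fat out of that chamber, since 0.5 mM octanoylcarnitine can lower uncoupled flux in human platelets. That may not hold for dogs or palmitoylcarnitine, so compare A and B in your pilot. If you enrol Cavaliers, count manually and spin more gently, because many have giant platelets that are easily miscounted or lost.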